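A hasty reader would call every nonfluorescent fibroblast from a newly infarcted reporter mouse heart inactive. Yet most cells containing the activation protein are dark at that stage, probably because the reporter is slow to catch up. The bright cells are mostly authentic, but they are a minority.

A similar slip occurs in the developing cortex. Tracer marks neurons that send axons to lower brain regions, but small injections pass over the oldest group, which is then filed under another class. Both methods are more trustworthy about what they mark than about what they leave blank.

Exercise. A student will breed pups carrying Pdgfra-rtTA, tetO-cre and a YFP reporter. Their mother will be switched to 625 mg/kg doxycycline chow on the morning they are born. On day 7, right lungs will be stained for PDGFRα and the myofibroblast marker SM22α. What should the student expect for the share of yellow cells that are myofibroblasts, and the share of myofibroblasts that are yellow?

Solution. The second share requires complete marking, and falls with every target cell overlooked. Yellow cells correspond to the bright fibroblasts and traced neurons, while unrecombined Pdgfra cells correspond to those left blank. Expect most yellow cells to be myofibroblasts, but many myofibroblasts to lack colour, making the lineage seem a smaller source than it is.

The gap here is probably inadequate doxycycline in milk. Its size is uncertain, since the evidence is one laboratory's account without figures. To improve coverage, inject the newborns directly with 100 mg/kg intraperitoneally on the day of birth, or 10 µL per gram of a 10 mg/mL solution. Continue the mother's chow to day 7, and judge efficiency by the percentage of PDGFRα-positive cells that are yellow.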